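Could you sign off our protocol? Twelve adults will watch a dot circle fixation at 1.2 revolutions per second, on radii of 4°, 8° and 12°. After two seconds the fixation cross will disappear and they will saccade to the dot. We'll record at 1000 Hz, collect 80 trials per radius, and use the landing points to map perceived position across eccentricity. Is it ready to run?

One thing to examine is whether your way of answering works over the same range as the ability you're asking about. If the response gives out first, observers can follow every trial and still hand you distorted data. The distortion can also differ between conditions that look matched.

Your rate is comfortable for attention, which manages about 2 rev/s at any radius. Saccades, for reasons still unclear, undershoot much sooner. Your three dots travel at about 30, 60 and 90°/s, and I would expect gains (amplitude over radius) near 0.80, 0.70 and 0.62. You would report that perceived space shrinks increasingly towards the periphery, with no grounds for calling the effect perceptual.

So it isn't ready. Decide on the lowest gain you can tolerate, and derive the speed from that. For 0.85, the ceiling is about 20°/s, which gives 0.8, 0.4 and 0.26 rev/s on your three orbits. If you need one common rate, it has to be 0.26 or less, though gain will still vary somewhat with radius.

The evidence that linear speed is what matters is thinner than the evidence for the undershoot itself. Pilot stationary dots and speeds on either side of each ceiling, blank the dot as the saccade starts, and retain short saccades. Then refit gain against speed, test whether radius adds anything, and adjust the three rates before you recruit.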